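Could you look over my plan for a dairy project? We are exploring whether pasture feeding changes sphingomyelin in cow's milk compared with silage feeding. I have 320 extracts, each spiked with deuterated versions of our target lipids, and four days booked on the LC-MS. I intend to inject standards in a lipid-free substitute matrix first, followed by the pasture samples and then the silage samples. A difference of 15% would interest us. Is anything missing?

Your most important change is to repeat the full set of standards with every plate and quantify each extract against the acceptable set nearest in time. Sphingomyelin's response relative to its deuterated partner can shift during a long run. A 15% slope change would mimic your feeding effect, so shuffle the two diets across the queue too.

Space the curves evenly, add one at the end, and scatter about six injections of pooled milk extract through each plate. Fit every curve individually as R = a + bC, weighted 1/C, where R is the analyte/internal-standard area ratio and C is concentration. Keep those with r² above 0.99 and at least six standards within 25% of nominal, then calculate C = (R − a)/b.

I cannot say how much drift milk extracts will show, if any. Graph slopes and pool results in injection order, and compare the pool's coefficient of variation using the first curve and using the nearest. Before comparing diets, it should be within 25%, with no trend or jumps. Combine curves only if slopes and pools both hold steady.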